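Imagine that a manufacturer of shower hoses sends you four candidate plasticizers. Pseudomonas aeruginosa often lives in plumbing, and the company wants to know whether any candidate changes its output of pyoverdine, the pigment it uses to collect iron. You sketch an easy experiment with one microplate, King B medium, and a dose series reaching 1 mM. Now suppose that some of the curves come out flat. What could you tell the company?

You could tell them that those compounds were negative in your plate assay. To say more, you need another experiment, and here is why. Some plasticizers do nothing detectable in King B microplates, yet put them at 1 mM in flasks of M9 succinate and pyoverdine falls by something like 20 to 80 percent. We can't say that of every P. aeruginosa strain, but it does happen in this species. Your flat curve could belong to a compound that removes most of the pigment under other conditions.

So take each negative at your highest dose, 1 mM, and grow the bacteria with it in M9 succinate in shaken Erlenmeyer flasks. Fill them one-tenth full, which means five milliliters in a fifty. If you write down one thing today, make it that. Set up replicates, and give the control flasks the same solvent, say 0.1% ethanol.

At harvest, read the culture at 580 nanometers. Spin it, and read the supernatant at 405. Divide the 405 reading by the 580 reading, and compare treated with control. Now, what could fool you? These compounds are mostly poorly soluble, and droplets scatter light. A bigger denominator would look like inhibition. So run compound blanks with no cells, look at each absorbance by itself, and watch for clumps, which also ruin the density reading.

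Could you just put M9 succinate in the plate? That apparently misses the effect as well, so you would have to prove that it works for you. Split one inoculum into triplicate wells and flasks, with solvent or the top dose, and include 1 mM TXIB, a plasticizer that acts in flasks. Plates qualify only if the flasks show reductions and the wells reproduce each at about the same size.

With just four candidates, go straight to the flask retest, and send the company those results with the dose, medium and vessel written beside each one.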